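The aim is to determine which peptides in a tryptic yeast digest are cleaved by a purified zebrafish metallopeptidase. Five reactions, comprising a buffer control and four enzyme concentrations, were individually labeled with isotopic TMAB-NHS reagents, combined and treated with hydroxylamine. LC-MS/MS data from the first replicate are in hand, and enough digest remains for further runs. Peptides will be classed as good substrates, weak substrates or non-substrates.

Identification will allow TMAB on N-termini and Lys, nontryptic C-termini and Met oxidation. It will also allow iodinated Tyr and His (+125.897 or +251.793 Da) and cyanylated Cys (+24.995 Da), which reagent impurities can produce. Tag counts, charges and fragments must fit each assignment.

The decisive step is to exclude every sequence containing Cys, Tyr or His, in all its forms and regardless of its ratio. Side reactions consume the unmodified peptide by amounts that can differ between tags. Loss in an enzyme channel imitates cleavage, while loss in the control conceals it or imitates a product. Neither hydroxylamine nor normalization corrects this.

Retained peptides will be scored as 1 − enzyme intensity / control intensity. Given a consistent dose trend, at least 60% at the top dose will define good substrates, and 20–60% weak ones. Stable peptides will be classed as non-substrates, and rising products will be analyzed separately.

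Later replicates will rotate the tags. Because the effect in our reagents is unknown, we will also label identical untreated aliquots with all five. Only equal channels and negligible side products would justify lifting the exclusion.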